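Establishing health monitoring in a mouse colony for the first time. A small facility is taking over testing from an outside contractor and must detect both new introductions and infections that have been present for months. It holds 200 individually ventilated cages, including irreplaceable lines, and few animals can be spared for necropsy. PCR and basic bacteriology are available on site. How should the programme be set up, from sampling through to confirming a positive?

I would base the programme on quarterly PCR of cage or rack dust, backed by serology and samples from live colony animals. PCR detects current shedding, while antibodies reveal infections that passed through months ago, and neither requires killing mice. Start with the FELASA list, testing quarterly for mouse hepatitis virus, parvoviruses, norovirus, rotavirus, Theiler's virus, Helicobacter, Rodentibacter, the listed streptococci and parasites, and annually for rarer agents. Decide beforehand which you will exclude and which you can tolerate.

Check the rack design first. If exhaust air leaves cages unfiltered, place a collector in each rack's exhaust for three months. If it is filtered at cage level, pool a spoonful of soiled bedding from every cage at each change into an animal-free cage containing filter material, and shake it. Use one per 50 to 80 cages. Both methods generally outperform bedding sentinels. Wash racks and take baseline swabs first, since old DNA persists.

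At the outset, and then every six months, send dried blood spots for serology from about ten long-resident immunocompetent mice per rack, covering every line. Small samples can miss patchy infection in ventilated cages, so rotate the cages chosen. Test immunodeficient lines by PCR on faeces and oral and fur swabs, pooling up to ten samples. Necropsy and culture sick animals and fresh deaths. Quarantine imports for four to six weeks, testing on arrival and before release, and screen cell lines before use.

Include extraction blanks, positive controls and an inhibition control in each run, and remember that RNA viruses need reverse transcription. Split samples with your contractor for the first two rounds to check your sensitivity.

When something comes up positive, stop movements from that rack, retest the retained aliquot and send a fresh sample to an independent laboratory. Then trace it by row and cage. Never cull on one environmental result, and cryopreserve the irreplaceable lines now so that they can be recovered after an outbreak.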